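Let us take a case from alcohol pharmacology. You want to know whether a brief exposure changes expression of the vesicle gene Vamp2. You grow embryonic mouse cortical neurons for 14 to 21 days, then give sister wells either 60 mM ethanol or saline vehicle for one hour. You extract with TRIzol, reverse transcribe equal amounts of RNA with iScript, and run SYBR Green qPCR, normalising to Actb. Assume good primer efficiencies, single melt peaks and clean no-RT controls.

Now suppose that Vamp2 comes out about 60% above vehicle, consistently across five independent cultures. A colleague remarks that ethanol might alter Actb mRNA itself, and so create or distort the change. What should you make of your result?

The measurement is a ratio of Vamp2 to Actb, so a fall in Actb would indeed look like a rise in Vamp2. To produce the entire 1.6-fold change, Actb would have to drop to 1/1.6 of its control level, a loss of about 38% in one hour, equivalent to roughly 0.7 of a PCR cycle.

That is a demanding requirement for this transcript. Actb mRNA is abundant and long-lived, with a half-life generally of many hours. Taking six to ten hours as a rough estimate, even an immediate and complete halt to its transcription would remove only about 7 to 11% within the hour, inflating the ratio by about 12% at most. Explaining the whole result would require a half-life of about 90 minutes with no new synthesis. There is little reason to expect such drastic destabilisation from 60 mM ethanol, which cultured neurons tolerate over this period. Changes in Actb are a more serious concern with exposures lasting many hours or days. If ethanol raised Actb instead, the true Vamp2 increase would be larger than measured.

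The existing data also offer a check. Because equal amounts of RNA were reverse transcribed, the raw Ct values are roughly comparable between sister wells. A real increase should bring Vamp2 up about 0.7 cycle earlier with Actb essentially steady, whereas the colleague's explanation predicts a consistent delay of that size in Actb.

The result is best read as a real increase of about 60% in Vamp2 mRNA after one hour of ethanol. A small shift in Actb could alter the exact figure but is very unlikely to have created the effect. The conclusion concerns transcript abundance in these cultures, with effects on protein or vesicle release remaining separate questions.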